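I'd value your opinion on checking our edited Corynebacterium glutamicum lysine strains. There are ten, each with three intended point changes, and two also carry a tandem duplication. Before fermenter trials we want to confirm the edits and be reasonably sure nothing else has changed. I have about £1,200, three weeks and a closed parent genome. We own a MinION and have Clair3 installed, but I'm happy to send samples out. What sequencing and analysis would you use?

I'd send all ten strains plus the parent for Illumina sequencing, and run the two duplication strains and the parent on your MinION. Short reads give dependable SNP and small indel calls, while long reads establish the duplication structure.

Ask for 2 × 150 bp reads at 50 to 100×, or roughly 200 to 350 Mb each. At around £60 to £90 per sample, that is £660 to £990, but get the turnaround confirmed at two weeks or less. If you lack a spare flow cell and kit, outsourcing the three nanopore genomes will be cheaper than buying them.

Extract DNA from cultures of the actual stocks that will seed the fermenters, with a thorough lysozyme treatment, as C. glutamicum lyses reluctantly. Then analyse as follows:

- Run breseq against your annotated parent genome. It reports point changes, deletions and new junctions, including the IS movements that SNP callers miss. Subtract anything also found in the resequenced parent, and review the unassigned evidence.
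- Check that all three edits have essentially complete read support in each strain. A mixture calls for another round of colony purification.
- Plot normalised coverage to estimate duplication copy number and reveal unintended amplifications.
- For nanopore, aim for 50× or more with SUP basecalling, then use minimap2, Sniffles2 and Flye. Look for reads spanning both copies and their flanks if length allows, since assemblers can collapse tandem repeats. If an edit lies inside the duplication, check both copies.

If the turnaround is too tight, or you already have the consumables, running all eleven on one R10.4.1 flow cell is a good alternative. Use rapid barcoding, aim for 80 to 100×, and run haploid Clair3 with the matching model alongside the structural checks. Its --haploid_precise mode can silently drop real SNPs that it mislabels as heterozygous, so run BCFtools on the same BAMs and check read counts wherever the two disagree. Confirm unexpected calls by Sanger, particularly homopolymer indels.

Tandem duplications can collapse by recombination, so save pellets at the start and end of each fermentation and check copy number by qPCR.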